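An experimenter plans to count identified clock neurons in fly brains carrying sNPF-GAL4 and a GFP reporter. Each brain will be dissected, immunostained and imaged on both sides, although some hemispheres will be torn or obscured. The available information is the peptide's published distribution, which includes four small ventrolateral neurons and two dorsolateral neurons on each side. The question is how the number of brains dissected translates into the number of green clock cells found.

Follow what must happen for one cell to enter the tally.

First, the cell must belong to the peptide-containing group. Call the number of these per hemisphere m. This is all the published distribution provides.

Second, the driver must produce detectable reporter in that cell. Call this probability p, so that positives per hemisphere average r = mp. Planning from the map silently sets p to one, yet a driver may capture only some of a gene's regulation. This term matters most. For sNPF-GAL4, expect r near zero in females and below 0.5 for either cell class in males, even using antibody-stained 40xUAS-mCD8::GFP. A sensitive reporter adds little where GAL4 is scarce.

Third, the hemisphere must be countable, which happens with probability f. Since a brain has two hemispheres, N brains yield 2Nrf positives. Setting this equal to a target k gives N = k/(2rf). For 24 s-LNvs at f = 0.75, assuming r = 4 gives four brains, whereas r = 0.4 gives forty.

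To estimate r, cells must be recognizable even when they are dark. Run a pilot for each sex, staining Timeless around ZT20 together with PDF, and score GFP inside the cells so identified. Bright mushroom bodies verify the cross and staining, but do not reveal p in clock neurons. The pilot matters because the rough values above rest on few animals of one line, and the apparent sex difference is uncertain.

Finally, as r approaches zero, N grows without limit. Either switch drivers or calculate a bound. If a fraction q of brains has labeling, n brains are all negative with probability (1 − q)^n. Equating this to 0.05 gives the 95% upper limit q = 1 − 0.05^(1/n), about 26% for ten brains. This bounds visible labeling only, since peptide or functional effector could still be present.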